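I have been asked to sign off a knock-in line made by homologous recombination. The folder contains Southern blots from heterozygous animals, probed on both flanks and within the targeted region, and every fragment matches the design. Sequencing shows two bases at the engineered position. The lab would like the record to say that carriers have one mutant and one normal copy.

That wording is a count, so what here counts copies? Fragment sizes describe local structure, and Sanger peaks are only roughly quantitative. A tandem duplication reaching past the restriction sites could leave both versions on the targeted chromosome. I would see these same results, since the other chromosome supplies normal sequence regardless.

I need quantitative PCR on carrier and wild-type DNA, with a shared target near the mutation and a reference elsewhere. I will divide the carrier's target/reference ratio by the wild-type ratio and double it. Two supports replacement, whereas three means an extra copy.

Breeding could also answer this. In a homozygote, or opposite a null that lacks the region, a clean allele leaves no normal band.

If either test is abnormal, I will request genome sequencing, locate the mutant copy and establish which RNA and protein the allele makes. How often this happens is poorly known, so I cannot assume we escaped it. For today, I will write only that the mutation is present and the fragments are consistent with correct targeting.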